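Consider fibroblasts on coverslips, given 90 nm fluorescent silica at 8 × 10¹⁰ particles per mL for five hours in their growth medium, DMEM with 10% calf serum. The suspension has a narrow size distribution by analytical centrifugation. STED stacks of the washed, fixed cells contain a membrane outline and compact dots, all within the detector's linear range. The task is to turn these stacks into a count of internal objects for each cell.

Each particle contributes a blurred peak, so the expected image is

I(r) = b + Σ aᵢh(r − rᵢ),

where b is background, aᵢ is brightness, rᵢ is position and h is the point spread function.

Recovering objects from this sum requires a linear detector response and valleys between peaks. Both conditions can fail after serum-free exposure, when even well-dispersed silica can collect into micrometre-sized agglomerates on cells. Many terms then overlap, filling the valleys and saturating the detector.

These fibroblasts received a moderate dose with serum, which suppresses that process. Their compact, unsaturated dots satisfy both conditions, so ordinary counting follows.

First, deconvolution reduces the spreading caused by h. Next, an Otsu threshold separates signal from b. Watershed then cuts along the valleys, producing regions R₁, R₂ and so on. Finally, filling the membrane outline defines the cell volume V, and the count is the number of regions contained entirely in V.

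Particles closer together than the resolution share a region, so this quantity is properly reported as objects per cell.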